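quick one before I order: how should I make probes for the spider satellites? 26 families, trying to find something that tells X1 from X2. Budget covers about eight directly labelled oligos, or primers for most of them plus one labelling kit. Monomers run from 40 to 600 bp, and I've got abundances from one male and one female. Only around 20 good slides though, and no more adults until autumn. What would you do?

I'd buy the eight labelled oligos. With 20 slides you can't screen most of the families anyway, and oligos avoid PCR troubleshooting on the short monomers.

Choose about four by normalised female to male abundance. Assuming X1X20 males, a family confined to the Xs should approach 2:1, while autosomal ones sit near 1:1. Take the most abundant of those nearest two. The ratio can't separate X1 from X2, and with one animal per sex some differences will be individual variation, so expect a few misses. Give the other places to highly and moderately abundant families regardless of ratio, since autosomal copies can hold a family near 1:1 even when it has a distinctive band on one X.

For each, pick a conserved 35 to 45 nt stretch without strong hairpins or matches to other families, which works for long monomers too if they're abundant. Order four with 5′ Cy3 and four with a green dye, giving Cy3 to the scarcer families.

Run them in pairs, starting at about 2 ng/µl in 30% formamide, 2x SSC and 10% dextran sulphate, overnight at 37°C after denaturation. Try one slide first. The whole screen takes four, leaving plenty for combining the winners. Score male diakinesis or metaphase I if you have it, where the two Xs usually lie together, and compare band position as well as presence.

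I'd choose primers and the kit only if your best candidates are long and either scarce or divergent, where covering the whole monomer gives more signal. Either way, record coordinates, since good slides can often be stripped and reprobed.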